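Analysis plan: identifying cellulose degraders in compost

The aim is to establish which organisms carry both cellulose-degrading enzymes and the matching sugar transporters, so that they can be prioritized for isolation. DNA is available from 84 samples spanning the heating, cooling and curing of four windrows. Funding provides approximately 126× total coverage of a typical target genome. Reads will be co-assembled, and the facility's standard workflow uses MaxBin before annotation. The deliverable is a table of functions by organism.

Sequencing design. Functions can be attributed to organisms only if contigs are binned correctly. Sequencing all 84 extracts would give 1.5× each, and such noisy coverage can lead MaxBin to separate one organism's enzymes from its transporters, or to combine genes from different organisms. We will provisionally sequence 14 extracts at 9×, chosen to contrast in stage and windrow. Each library will be mapped individually to the co-assembly, because one pooled profile would discard the differences that distinguish genomes.

Design check. Support for this allocation is largely simulated, and results elsewhere are mixed. Before preparing libraries, we will simulate a compost-like community at 126× divided among 5, 14, 20, 40 and 84 samples. Precision, recall and adjusted Rand index will decide the design.

Alternative. Subsampling may miss short-lived degraders. We will therefore also test MetaGen, whose multinomial mixture uses raw per-sample counts on contigs over 1 kb. If it does better with all 84, we will adopt that pairing.

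Reporting. Only bins passing single-copy-gene checks for completeness and contamination will enter the table.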